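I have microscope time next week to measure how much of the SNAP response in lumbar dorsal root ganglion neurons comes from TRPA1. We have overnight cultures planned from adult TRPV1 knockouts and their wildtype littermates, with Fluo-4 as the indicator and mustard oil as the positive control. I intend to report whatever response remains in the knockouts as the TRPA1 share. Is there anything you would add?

Treating the remainder as TRPA1's share could underestimate it roughly twentyfold, because TRPV1 deletion can nearly silence TRPA1's SNAP response without silencing mustard oil responses. Add wildtype coverslips given 1 µM BCTC three minutes beforehand, since acute TRPV1 inhibition leaves most slow responses. Compare both response size and frequency. If only knockouts lose the slow component, attempt rescue with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Treat next week as a pilot: support is limited, findings elsewhere are mixed, and hemin responses, for example, largely persist.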